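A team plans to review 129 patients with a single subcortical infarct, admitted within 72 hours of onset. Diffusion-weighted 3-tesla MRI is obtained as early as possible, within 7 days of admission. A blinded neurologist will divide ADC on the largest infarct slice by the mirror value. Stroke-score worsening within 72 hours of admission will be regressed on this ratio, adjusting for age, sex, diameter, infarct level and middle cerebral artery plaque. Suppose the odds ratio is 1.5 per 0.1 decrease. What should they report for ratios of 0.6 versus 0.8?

Within minutes of losing flow from a perforating artery, cells run short of ATP, their ion pumps fail, and they swell, restricting water diffusion. While the patient travels, is admitted and waits for the scanner, ADC continues downward, reaching a broad low over roughly the first one to four days. Membranes then break down and extracellular water accumulates, bringing ADC back towards normal at around one to two weeks.

The tissue could therefore be measured in a different phase if scanning is late. Patients who arrive late might have both higher ratios and less remaining opportunity to worsen, creating an association. For this to explain the result, however, a substantial share would need scans well into the rebound, with timing also tied to outcome. Everyone arrives within three days and is scanned as early as possible, so most should be imaged while diffusion is still strongly restricted. Nothing abrupt happens to the cells at 72 hours, and the few much later scans are more likely to add noise than to generate the effect. Adjusting for onset-to-scan time, or repeating the fit without those scans, is a reasonable check.

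Some tissue may also be imaged after the patient has already worsened. Prompt scanning should limit this, and it bears on claims of advance prediction more than on the association being estimated. Such a claim should rest on patients scanned before deterioration.

A ratio of 0.6 lies two steps of 0.1 below 0.8, so the odds ratio is 1.5 squared, or 2.25. The team should report that a ratio of 0.6 is associated with about 2.25 times the adjusted odds of worsening within 72 hours of admission, assuming the fitted linear relation in log odds holds over that range. The confidence limits are obtained by squaring those for the 0.1 decrease. This is a ratio of odds, so a 20% risk at 0.8, for example, would correspond to 36% at 0.6.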